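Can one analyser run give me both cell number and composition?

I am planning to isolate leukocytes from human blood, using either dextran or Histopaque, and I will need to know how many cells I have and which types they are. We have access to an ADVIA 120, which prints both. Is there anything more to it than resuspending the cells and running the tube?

You will need a slide as well. Either isolation leaves neutrophils with a reduced peroxidase signal, which is what the ADVIA 120 uses to distinguish them from monocytes. Some get assigned to the wrong group, so the printout is too high for monocytes and too low for neutrophils. Careful handling does not prevent this, and it happens even in almost pure granulocytes.

Keep the total leukocyte count, since swapping labels between two groups leaves the sum alone. Then make a cytospin from the same tube, give it a Pappenheim stain and identify several hundred cells by eye. Go further if the monocyte percentage needs to be tight. The concentration of any cell type is its fraction on the slide times the instrument's total.

This advice comes from working practice with separated cells rather than a measured head-to-head test, but morphology needs no peroxidase reaction. Nobody has a dependable figure for how many neutrophils move, so avoid subtracting a standard percentage. Let the machine tell you how many cells you have, and let the microscope tell you what they are.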